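An hour at 37 °C induces a reporter for the heat shock gene hspb11 in zebrafish embryos, unless they spend that hour under the anaesthetic tricaine. The drug probably removes the muscle activity that drives the response. A routine convenience for imaging can thus suppress the very thing you came to measure.

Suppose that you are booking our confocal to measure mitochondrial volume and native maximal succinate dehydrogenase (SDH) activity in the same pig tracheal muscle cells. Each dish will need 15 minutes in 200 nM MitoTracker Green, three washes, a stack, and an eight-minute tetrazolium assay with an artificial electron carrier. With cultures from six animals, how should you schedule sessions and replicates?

Before counting dishes, notice that all of them receive an imaging aid that enters the machinery under test. Replication only makes a shared disturbance more precise. As tricaine mutes the reporter, your dye may mute SDH, by a different route, leaving you with six underestimates.

In human airway smooth muscle, this MitoTracker Green treatment lowers SDH activity regardless of extensive washing or the carrier, whereas matrix-targeted GFP has no detectable effect. Pig cells need their own check, so book a pilot with unlabelled, dyed and GFP-labelled sisters, 20–30 cells each. If GFP matches the unlabelled rate, start each later preparation three days ahead, allowing 24 hours for transduction and 48 without serum. Use it for all six animals, because its volume densities exceed MitoTracker's and mixed labels would mimic differences between pigs.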